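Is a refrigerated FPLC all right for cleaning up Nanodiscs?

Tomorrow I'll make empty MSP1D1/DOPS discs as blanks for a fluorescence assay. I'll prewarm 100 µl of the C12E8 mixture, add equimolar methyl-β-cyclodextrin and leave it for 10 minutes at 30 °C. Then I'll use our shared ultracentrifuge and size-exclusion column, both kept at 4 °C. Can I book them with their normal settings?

Yes, use them as they are. Cold causes trouble during the assembly of empty DOPS or DOPC discs, when methyl-β-cyclodextrin is removing C12E8. Cooling that step gives fewer, less uniform discs even though the lipid is fluid. Your assembly takes place at 30 °C, so the discs will have formed before they reach either instrument. Once the 10 minutes are up, spin at 100,000 × g for 20 minutes at 4 °C, load the supernatant onto the cold column in detergent-free buffer, and collect the disc peak for your blanks.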